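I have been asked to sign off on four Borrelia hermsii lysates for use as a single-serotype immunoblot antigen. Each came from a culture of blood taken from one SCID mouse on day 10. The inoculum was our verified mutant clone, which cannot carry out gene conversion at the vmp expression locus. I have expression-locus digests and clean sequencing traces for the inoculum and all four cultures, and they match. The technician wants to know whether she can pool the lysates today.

A day-10 harvest from SCID mice would normally make me hesitate. Wild-type B. hermsii changes serotype by spontaneous gene conversion, whether or not the host makes antibodies. In a SCID mouse the founder persists while variants accumulate beside it, so I would expect most cultures taken that late to be mixed. I would then be asking for earlier samples and questioning any identification that rested on a best sequence match.

These cultures, however, came from the clone that cannot carry out gene conversion at that locus. The process that generates those mixtures is missing, and ten days in a mouse gives me no reason to doubt the typing. The matching digests and clean traces are just what this clone should give, so I can take them at face value. There is no need for a harvest-time pilot, amplicon cloning or deep sequencing.

I will tell her to pool all four lysates, confirm the Vmp by our usual immunoblot, and freeze aliquots. The day-10 schedule can stay as it is for this clone.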